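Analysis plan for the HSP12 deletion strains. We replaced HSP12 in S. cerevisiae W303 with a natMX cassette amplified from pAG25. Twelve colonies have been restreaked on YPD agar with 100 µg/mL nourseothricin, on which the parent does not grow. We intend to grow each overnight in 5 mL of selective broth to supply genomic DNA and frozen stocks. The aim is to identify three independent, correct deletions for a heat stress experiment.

The overnight cultures will go ahead as proposed. Nourseothricin broth is a poor way to expand S. cerevisiae when its resistance comes from an integrated SAT1-flipper with the C. albicans MAL2 promoter, and such strains belong on selective plates. Our marker is natMX, which is stable and carries no recombinase, so that concern does not apply.

Each clone will be shaken at 30 °C in YPD with 100 µg/mL nourseothricin. We will freeze part, extract DNA from the rest, and accept clones in which PCR detects both junctions and no HSP12 coding region.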